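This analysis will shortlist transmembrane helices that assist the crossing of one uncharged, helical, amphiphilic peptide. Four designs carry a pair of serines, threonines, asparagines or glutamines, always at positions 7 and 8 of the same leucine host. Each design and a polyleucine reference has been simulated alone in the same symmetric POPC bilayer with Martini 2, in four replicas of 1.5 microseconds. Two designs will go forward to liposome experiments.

Most people would first rank these helices by how much water they draw into the membrane. That misleads when designs place their polar residues at different depths. Hydration peaks at intermediate depth, while residues near the midplane ease crossing by depleting lipid tails without admitting water, so such a series needs a count of central tail beads. Here, every pair occupies positions 7 and 8 of one host. Only residue type changes, so we will rank by water as usual.

1. We will confirm that each helix remains transmembrane and reject any design that does not.

2. After discarding equilibration, we will center each frame on the membrane and count water beads within 2.5 nm of the helix laterally and 2.0 nm of the membrane center vertically. The average over frames gives W for that replica.

3. We will calculate W(design) − W(reference), estimating its uncertainty from the replica means. Because the pairs are off center, we will also inspect each leaflet separately.

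4. We will order the designs from the largest water excess to the smallest and provisionally select the top two. Counts may differ by only a few percent, so gaps within replica error will be reported as ties.

5. We will check the order before ordering peptides. Support for such rankings is limited, and findings differ among laboratories. For the selected designs and the lowest ranked one, we will calculate the free energy of the crossing peptide's transmembrane state relative to its adsorbed state. With one fixed peptide, this tracks the barrier and costs less than a full profile. If it contradicts the water ranking, we will compute the barriers and follow those.

Water counts also miss direct attraction between helix and peptide. That is a lesser concern here, because no design contains aromatic residues and all share the same polar patch arrangement.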